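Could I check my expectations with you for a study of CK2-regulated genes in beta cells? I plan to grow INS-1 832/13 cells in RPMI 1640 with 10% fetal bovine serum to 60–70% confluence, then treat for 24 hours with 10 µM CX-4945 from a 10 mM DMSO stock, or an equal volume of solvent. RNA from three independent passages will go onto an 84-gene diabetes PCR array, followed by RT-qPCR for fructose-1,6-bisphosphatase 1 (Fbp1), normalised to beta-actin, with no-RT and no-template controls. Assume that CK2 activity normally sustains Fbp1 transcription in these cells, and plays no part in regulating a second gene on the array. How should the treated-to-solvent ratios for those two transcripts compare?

The Fbp1 ratio should fall below 1, while the second gene's ratio should stay near 1, within passage-to-passage variation.

CX-4945 at 10 µM substantially inhibits cellular CK2, removing the support for Fbp1 transcription, and 24 hours gives most existing transcripts time to decline. The size of the fall depends on the mRNA's half-life and how much transcription continues without CK2. Both groups receive 0.1% DMSO, so solvent effects cancel.

CX-4945 can cause apoptosis, but to distort this comparison, dying cells would have to supply a large share of the RNA and lose Fbp1 faster than beta-actin. That is unlikely after one day at this standard dose in subconfluent cells with full serum. Dead cells largely detach and leave with the medium, and normalisation corrects for having fewer cells.

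You should therefore see a selective drop in Fbp1, confirmed by RT-qPCR as a positive ΔΔCt. For scale, a one-cycle shift would mean a ratio of 0.5, against a ΔΔCt near zero for the second gene.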